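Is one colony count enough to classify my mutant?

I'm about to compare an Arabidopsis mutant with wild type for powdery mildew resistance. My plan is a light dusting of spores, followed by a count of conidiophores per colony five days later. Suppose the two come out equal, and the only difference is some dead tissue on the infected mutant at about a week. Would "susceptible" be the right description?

You could be labeling a resistant plant susceptible. The edr2-6 mutant also forms late lesions and looks ordinary in that assay, yet bears about one fifth of wild type's conidiophores per area a week after heavy inoculation.

Raise the dose and wait longer, then count conidiophores per mm² in random fields, dead and empty ones included. For your mutant, edr2-6's 100 conidia/mm² and day seven are settings to try. Run your original assay alongside, sharing plants and spores. If the heavy, late mutant-to-wild-type ratio is clearly smaller, describe yours as resistant.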